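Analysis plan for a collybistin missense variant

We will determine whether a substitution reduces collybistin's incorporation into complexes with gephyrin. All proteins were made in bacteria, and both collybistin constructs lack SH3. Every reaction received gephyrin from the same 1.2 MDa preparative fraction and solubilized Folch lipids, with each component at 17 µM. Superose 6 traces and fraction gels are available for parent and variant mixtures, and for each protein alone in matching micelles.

These traces arise as assembled protein enters the void while free protein elutes later. Even functional SH3-deleted collybistin stays free when offered only gephyrin trimers without lipid. Our reactions contain higher oligomers and brain lipids, the most favorable combination, so the standard comparison applies. For each construct, we will divide collybistin's void band intensity by its total across fractions and compare void peak heights, checking both against the single-protein runs. A reproducible decrease relative to the parent will be reported as impaired formation of a column-stable complex.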